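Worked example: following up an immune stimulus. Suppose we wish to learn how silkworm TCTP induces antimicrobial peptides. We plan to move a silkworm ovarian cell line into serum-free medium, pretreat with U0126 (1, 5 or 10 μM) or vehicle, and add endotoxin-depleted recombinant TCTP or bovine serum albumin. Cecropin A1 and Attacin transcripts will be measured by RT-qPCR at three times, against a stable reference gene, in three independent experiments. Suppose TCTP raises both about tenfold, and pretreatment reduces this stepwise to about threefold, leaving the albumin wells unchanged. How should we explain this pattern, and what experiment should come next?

I start from what U0126 does: it inhibits MEK, preventing ERK activation, and this pathway is well conserved in insects. A graded loss of induction at 1 to 10 μM fits that action.

Could the drug simply be making serum-starved cells sick? To explain a fall from tenfold to threefold, toxicity or general transcriptional suppression would have to be substantial. With a stable reference gene and unchanged albumin wells, I think that unlikely. An off-target effect remains possible, but these are ordinary concentrations for MEK inhibition, so it is my second choice.

I also wonder about bacterial material in the recombinant protein, since endotoxin depletion need not remove peptidoglycan, which insect cells can sense. Albumin wouldn't control for that. Nothing here specifically points to contamination, though, and including protease-digested TCTP in the follow-up would check it cheaply.

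My explanation is that TCTP induces Cecropin A1 and Attacin substantially through MEK–ERK signalling. The remaining threefold response could reflect incomplete inhibition or a parallel route, such as Imd–Relish. Next I would immunoblot for phosphorylated and total ERK at roughly 0, 5, 15, 30 and 60 minutes after TCTP or albumin, with and without the same U0126 doses. I expect TCTP to raise ERK phosphorylation before the transcripts rise, and U0126 to suppress both in step. That would distinguish activation of ERK from a mere requirement for its basal activity, and ERK knockdown could then confirm the dependence.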